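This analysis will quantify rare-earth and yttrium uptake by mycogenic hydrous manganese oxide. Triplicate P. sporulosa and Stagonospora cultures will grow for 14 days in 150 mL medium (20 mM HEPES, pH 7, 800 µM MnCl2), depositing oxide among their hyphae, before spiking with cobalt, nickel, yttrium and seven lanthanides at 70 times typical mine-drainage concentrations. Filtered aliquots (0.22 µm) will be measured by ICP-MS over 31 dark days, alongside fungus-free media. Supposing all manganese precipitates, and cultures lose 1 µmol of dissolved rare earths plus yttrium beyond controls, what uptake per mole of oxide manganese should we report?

Each culture contains 120 µmol of manganese, so a loss of 1 µmol gives about 8.3 mmol of rare earths plus yttrium per mole of oxide manganese.

Crediting that to the oxide assumes the hyphae take up little. Fungal walls carry carboxyl and phosphate groups that bind trivalent rare earths strongly at pH 7, and fungus-free controls cannot correct for this. The oxide will weigh roughly 10 mg, and the biomass plausibly as much or more. At a rough capacity of 0.1 mmol per gram, just 10 mg of biomass could hold the entire micromole. The oxide is also a strong sorbent and may win much of the competition, but solution measurements cannot reveal its share.

We will add cultures grown without the manganese supplement and measure their biomass and uptake. Because the two sorbents compete, simple subtraction will not give the split; that needs element mapping of oxide and bare hyphae.

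We should report 8.3 mmol/mol as uptake by the combined fungus and oxide, normalised to manganese. For the oxide alone, it is an upper limit.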